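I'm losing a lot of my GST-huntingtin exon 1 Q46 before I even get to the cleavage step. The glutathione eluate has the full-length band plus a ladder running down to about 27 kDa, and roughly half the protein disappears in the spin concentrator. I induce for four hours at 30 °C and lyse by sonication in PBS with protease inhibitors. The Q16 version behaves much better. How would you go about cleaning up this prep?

Your Q46 is most likely aggregating while still fused, and concentrating it makes that worse. The ladder is probably a separate problem: GST is about 26 kDa, so these look like truncated or proteolysed fusions that still bind glutathione. I would change the following, in this order.

- Skip the concentrator, where protein piles up at the membrane. Use less resin, elute in small fractions with 10 to 20 mM reduced glutathione, and keep only the peak. Check that the elution buffer is still pH 8 after adding glutathione.
- Induce at an OD600 of about 0.6 with 0.1 to 0.3 mM IPTG, overnight at 16 to 18 °C. A Rosetta strain may help if rare codons contribute to truncation.
- Lyse in 50 mM Tris pH 8, 150 to 300 mM NaCl, 5% glycerol, 1 mM EDTA, 1 mM DTT and inhibitors. Sonicate in short bursts on ice, clear hard, and finish the purification cold that day.

To locate the ladder's source, boil some cells directly in sample buffer and run an anti-GST blot beside the lysate and eluate. A ladder already in the cells points to expression conditions, while one that grows afterwards points to proteolysis during handling.

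For the concentrator loss, compare the retentate before and after spinning, the flow-through, and a hot SDS rinse of the membrane. A pellet or material stuck in the gel well indicates aggregation, while protein in the rinse indicates deposition on the membrane. If you must concentrate, use regenerated cellulose, mix between short spins, and stop around 1 mg/ml.

If the ladder persists, add a C-terminal His tag and a nickel step, without EDTA, to select full-length protein. Size exclusion removes aggregates but separates truncations poorly because GST dimerises. His-SUMO is a good fallback fusion.

Snap-freeze single-use aliquots, and spin at 100,000 g for 30 minutes just before cleavage so that preformed seeds don't shorten your lag times.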